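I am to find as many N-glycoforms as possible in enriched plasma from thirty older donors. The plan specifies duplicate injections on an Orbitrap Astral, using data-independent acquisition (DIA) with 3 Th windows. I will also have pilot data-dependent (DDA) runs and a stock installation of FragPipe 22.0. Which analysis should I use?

A library is tempting, but what must a molecule possess to get in? Any fixed criterion drawn from ordinary cases erases the unusual ones. In chromatin mapping, the standard DNA fragment size window excludes fragile nucleosomes, making occupied sites look empty.

My size window would be the UniMod database, and I would mistake uncatalogued glycans for absent ones. The default glyco-N-DIA workflow exports only those with UniMod identifiers, costing around 45% of identifications. Further pilots would hit the same barrier.

Treating DIA as DDA in MSFragger yields almost nothing, so I'll search directly in Byonic, which goes deepest. I'll take precursors from MS1, allow two per scan, and set 10 ppm precursor and 20 ppm fragment tolerances. Then I'll filter at a 1% false discovery rate and require detection in both injections.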